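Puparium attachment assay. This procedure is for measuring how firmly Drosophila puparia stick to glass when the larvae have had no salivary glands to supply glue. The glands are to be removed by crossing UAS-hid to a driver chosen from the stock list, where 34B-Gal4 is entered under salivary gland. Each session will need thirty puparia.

This assay needs hid-expressing animals to reach pupariation, and 34B-Gal4 with hid leaves no surviving larvae.

1. Obtain the third-chromosome, GawB-derived hsp70-Gal4. Unheated, it gives larvae without detectable glands that can pupariate.
2. Cross it to UAS-GFP.nls alone to check specificity, since hid can destroy the evidence of stray expression.
3. Cross it to UAS-hid plus the reporter to confirm gland loss and count puparia.
4. Rear both crosses on fresh yeast paste at 25°C, a workable regime, without heat shock.

Adopt this driver when expression is confined and glandless puparia are plentiful.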